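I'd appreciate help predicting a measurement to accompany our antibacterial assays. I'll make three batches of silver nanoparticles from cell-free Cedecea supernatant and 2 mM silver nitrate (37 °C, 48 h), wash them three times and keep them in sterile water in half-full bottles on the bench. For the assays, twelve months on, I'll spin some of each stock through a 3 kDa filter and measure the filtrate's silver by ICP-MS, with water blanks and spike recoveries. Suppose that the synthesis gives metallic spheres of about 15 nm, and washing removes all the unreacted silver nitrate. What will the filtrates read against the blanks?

Metallic silver slowly oxidises in aerated water and releases silver ions. Spheres of 15 nm expose a large surface, and a half-full bottle supplies ample oxygen, along with carbon dioxide that mildly acidifies the water and favours dissolution. A biological coating can slow this, but is unlikely to seal the surface for a year. A 3 kDa membrane retains the particles while passing free ions and small complexes.

Your filtrates should therefore read well above the blanks, even though washing removed all the original silver nitrate. As a rough estimate, a few per cent to tens of per cent of the silver could have dissolved, depending on coating, concentration, pH and light. Even 1% of a 100 µg/mL stock would give 1,000 µg/L, against blanks typically well below 1 µg/L. Ions bound to retained proteins will be missed, and spikes added before filtration will help reveal such losses.

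This matters for your assays because dissolved silver inhibits bacteria at around low µg/mL concentrations or below. The aged stocks may be more potent than fresh ones at the same total silver, and you couldn't attribute all their activity to particles.

Measure total and filterable silver just after washing and again on the assay day, and test the filtrate and a matched silver nitrate control beside each stock. To assess the particles themselves, use fresh preparations, or rewash and resize the aged ones immediately before use.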